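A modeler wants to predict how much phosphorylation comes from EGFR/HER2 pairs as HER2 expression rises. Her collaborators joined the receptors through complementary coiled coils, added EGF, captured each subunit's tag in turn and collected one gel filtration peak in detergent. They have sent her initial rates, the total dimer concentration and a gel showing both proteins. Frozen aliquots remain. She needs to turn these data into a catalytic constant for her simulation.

The constant depends on which molecules generated the signal. EGF favors EGFR homodimers, which can make up about half the dimers even after this purification. Both gel bands would still appear.

Let D be total dimer concentration and f the heterodimer fraction. If only these two dimers exist, HER2 concentration is fD, while EGFR concentration is fD + 2(1 − f)D. The molar ratio of EGFR to HER2 is therefore R = (2 − f)/f, giving

f = 2/(R + 1).

Independent enzymes add their rates, so v/D = f × k_het + (1 − f) × k_homo. Rearranging gives

k_het = [v/D − (1 − f) × k_homo]/f.

She should request R from quantitative mass spectrometry of the assayed pool, and k_homo from EGFR homodimers under matched conditions. At R = 3, k_het could lie anywhere between zero and twice v/D, so using v/D could even reverse the predicted effect of adding HER2.

This mass balance is untested for these receptors. She should propagate the uncertainty in f through the simulation and model association separately, because contacts in cells are transient whereas her constant describes tethered receptors.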